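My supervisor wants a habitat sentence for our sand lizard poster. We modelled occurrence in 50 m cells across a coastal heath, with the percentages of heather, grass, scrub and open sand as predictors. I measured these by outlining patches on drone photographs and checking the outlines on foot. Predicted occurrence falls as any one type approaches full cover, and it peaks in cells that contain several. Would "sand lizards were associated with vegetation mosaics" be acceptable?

**Best answer**

Land cover scores made by merging classified maps reflect agreement between those maps as well as actual cover. With those scores, disputed cells can pass for mosaics, so you would first check whether suitable cells have a low maximum class score.

Your percentages are patch areas that you measured and verified on the ground, so disagreement between maps plays no part. A cell without a dominant type really is mixed. Keep your sentence, add that it applies at the 50 m scale, and show the response curves with their confidence intervals.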